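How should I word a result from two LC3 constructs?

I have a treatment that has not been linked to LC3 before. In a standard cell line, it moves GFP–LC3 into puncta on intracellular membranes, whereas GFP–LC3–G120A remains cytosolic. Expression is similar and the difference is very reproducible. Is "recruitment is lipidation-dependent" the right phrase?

For now, say "G120A was not recruited in cells containing endogenous lipidated LC3." A mutant that looks inert there can form puncta once all LC3 lipidation is removed, possibly because the native lipidated protein was being recruited in its place.

To go further, introduce each construct separately into an ATG5 knockout and its parental line. The knockout must show no LC3-II on a blot, even after chloroquine. Run vehicle, treatment and a two-hour starvation control on all four, expecting only parental cells with normal GFP–LC3 to respond to starvation. Score puncta per cell above each combination's own vehicle level, as p62 aggregates can raise the knockout background, and confirm their location with a membrane marker.

Your phrase is justified if only the normal construct in parental cells responds and knockouts still make the target membranes. It is wrong if both constructs are recruited in knockouts. A knockout response from the normal construct alone suggests residual or ATG5-independent lipidation.

The masking is only narrowly documented, so your original reading may survive the test.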